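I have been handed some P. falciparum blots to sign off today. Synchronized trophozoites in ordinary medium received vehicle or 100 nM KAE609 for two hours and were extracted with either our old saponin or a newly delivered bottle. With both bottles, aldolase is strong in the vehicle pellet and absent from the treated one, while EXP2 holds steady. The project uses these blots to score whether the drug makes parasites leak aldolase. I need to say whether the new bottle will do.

Do I need a 1 µM lane? I would if we were calling some other retained protein organellar, because a cytosolic enzyme can stay behind at 100 nM after aldolase has left. Here, though, aldolase release is itself the measurement, and it stands in for no other protein.

I can therefore judge the bottle in the normal way. It releases aldolase after drug treatment, spares the vehicle control, and gives comparable pellet recovery by EXP2. I will approve it and record the lot number with the conditions used.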